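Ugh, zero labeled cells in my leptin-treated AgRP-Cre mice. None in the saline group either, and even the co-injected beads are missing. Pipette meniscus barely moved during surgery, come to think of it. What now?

The injection almost certainly never left the pipette. Beads don't depend on Cre or leptin, so their absence and the stationary meniscus both point to delivery, and there is no reason yet to blame the virus or mice.

A clogged tip is likeliest, from tissue, dried blood or clumped beads. Next comes trapped air or a leaky holder, then a plunger that isn't engaging. To distinguish them, load a pipette and eject into mineral oil under the microscope. If a fresh tip restores flow, it was a clog. Otherwise, reseat the seals, purge bubbles from any oil-filled system and check plunger travel or supply pressure.

Next time, use a tip around 20 to 30 µm, and sonicate and dilute the beads before adding virus. Confirm that a droplet forms just before entry and again after withdrawal. Mark the meniscus and watch it fall as you deliver about 200 nL per side at 50 nL/min, then wait ten minutes. If it stalls, withdraw and replace the pipette, because raising the pressure can dump the whole load.

Before repeating the cohort, inject one mouse with beads and section it the same day. If the meniscus moves but the arcuate has no beads, follow the track and check your coordinates, since the third ventricle and the base of the brain are both close.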